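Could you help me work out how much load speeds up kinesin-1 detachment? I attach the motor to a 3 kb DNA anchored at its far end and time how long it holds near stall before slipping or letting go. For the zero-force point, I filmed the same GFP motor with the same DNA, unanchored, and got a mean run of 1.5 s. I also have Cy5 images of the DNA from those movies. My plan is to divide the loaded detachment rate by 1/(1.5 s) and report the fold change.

Settle the zero-force value first, because your two measurements probably count different events. Under tension, recoil pulls a detached motor backward, and you score a slip. With loose DNA, a run ends only when the motor escapes the microtubule. That DNA adds negligible drag, but it slows diffusion about tenfold and gives the motor longer to rebind. Diffusing tens of nanometers, which takes about x²/(2D) for distance x and diffusion coefficient D, still needs less than a millisecond. Your camera would join successive runs together.

1. Sort the unanchored runs by Cy5 colocalization. Motors without DNA provide the bare reference, and your 1.5 s may be a blend of both groups.

2. Check that the movies capture long runs. Expect DNA to add roughly 35-50%, and reacquire if bleaching, movie length or microtubule ends would clip the tail at twice the bare mean.

3. Fit the two groups using an identical minimum duration. Resample the runs to obtain a confidence interval for τ_cargo/τ_bare.

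4. Calculate p = 1 − τ_bare/τ_cargo, the chance that cargo turns an escape into an unseen rebinding. This assumes short gaps and the same intrinsic detachment rate. Joined runs stay exponential, so a clean fit offers no reassurance.

5. Verify that velocities match and that DNA alone does not bind microtubules. Rebinding is an inference with limited support, so see whether shorter DNA or extra salt reduces the ratio.

6. Leave the stall durations uncorrected. End each at a slip or release, and state the smallest slip you can detect.

7. Report the fold change as τ_bare/τ_stall, with the loose-DNA version beside it.

This choice can change your conclusion. If loose DNA lengthens runs by half, using it as the baseline would show a 1.5-fold acceleration even if load had no effect.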